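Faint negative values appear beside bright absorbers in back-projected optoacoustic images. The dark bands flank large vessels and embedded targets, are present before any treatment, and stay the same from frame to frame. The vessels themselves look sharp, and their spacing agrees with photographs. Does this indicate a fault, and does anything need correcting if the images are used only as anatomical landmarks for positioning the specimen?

This is a normal back-projection artefact, and nothing needs correcting for positioning. An absorber emits a bipolar pressure wave, and the negative contributions cancel fully only with complete angular coverage and unlimited bandwidth. Real arrays provide neither, so dark bands remain, especially beside large, bright objects. Sharp vessels, correct spacing and stable frames indicate that the geometry and speed of sound are set well.

Use the centres of the bright vessels as landmarks, since the bands can distort apparent edges. If they are distracting, set the display minimum to zero and keep the signed data. Avoid taking absolute values, which turns the bands into false bright structures.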